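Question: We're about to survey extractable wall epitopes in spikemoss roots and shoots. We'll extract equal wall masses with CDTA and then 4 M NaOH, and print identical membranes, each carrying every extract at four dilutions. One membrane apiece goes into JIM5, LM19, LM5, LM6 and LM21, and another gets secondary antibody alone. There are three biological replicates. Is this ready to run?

Best answer: Whenever a sample is split into fractions, I check whether a target could land somewhere its probe never goes, since that makes it look absent. Spikemoss invites this mistake. Its pectin epitopes come out mainly in NaOH, so people who confine pectin antibodies to CDTA miss most of the signal, including homogalacturonan that JIM5 still detects after alkali.

For that to happen, an antibody and extract combination has to be left out. Your membranes each carry every extract, so all the antibodies meet the NaOH spots automatically. Go ahead as written, and score both extracts for each antibody from the unsaturated dilutions.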